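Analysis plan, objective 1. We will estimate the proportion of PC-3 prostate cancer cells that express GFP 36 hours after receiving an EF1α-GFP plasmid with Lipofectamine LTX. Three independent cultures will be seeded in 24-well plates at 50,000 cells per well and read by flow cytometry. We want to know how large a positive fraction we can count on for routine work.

The estimate will depend heavily on plasmid dose. The conventional 1 µg per well would understate what these cells can achieve, giving roughly 40% positive where a tenth as much DNA, with lipid unchanged, gives roughly 70%. We will report the positive percentage of live single cells for each culture, gated against untransfected cells, and will not treat it as a measure of protein yield. Carrier DNA will be excluded because it might erase the advantage. Every transfected well will receive 0.1 µg plasmid and the full 2.75 µL of lipid.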